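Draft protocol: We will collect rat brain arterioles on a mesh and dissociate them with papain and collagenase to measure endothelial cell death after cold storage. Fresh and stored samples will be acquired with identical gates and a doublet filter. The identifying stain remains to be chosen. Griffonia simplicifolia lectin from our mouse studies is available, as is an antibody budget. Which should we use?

Comments: Clumps would be most readers' concern, but your doublet filter addresses them.

Using the lectin would stake identity on one feature in an untested preparation, where unrelated cells may share it and be counted too. Mice's resident bacteria, for example, can pass for an introduced strain under coarse genetic typing. You could likewise report dying muscle as dying endothelium.

After Liberase TM and trypsin digestion, the lectin can label these vessels' smooth muscle and spare CD31-positive endothelium. Labs' findings vary and the cause is unknown, so your enzymes need their own check.

1. Co-stain fresh and stored pilots with lectin, anti-CD31 and anti-CD11b in separate colours.
2. Confirm that CD31 staining survives digestion and storage.
3. Test any lectin-only population for Acta2 and Myh11 enrichment.
4. Score endothelial death within the CD31-positive, CD11b-negative gate.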